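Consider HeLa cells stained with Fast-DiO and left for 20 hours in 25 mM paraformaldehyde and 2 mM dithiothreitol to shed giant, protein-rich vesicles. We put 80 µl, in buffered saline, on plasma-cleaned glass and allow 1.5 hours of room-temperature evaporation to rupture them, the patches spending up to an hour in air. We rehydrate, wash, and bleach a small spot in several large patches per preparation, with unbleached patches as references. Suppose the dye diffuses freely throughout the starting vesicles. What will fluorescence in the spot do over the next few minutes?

The spot can refill only if unbleached dye has a continuous, fluid path into it. We might worry that the passing interface and the time in air destroy that path, since bare lipid bilayers often peel away on drying. These membranes, however, are crowded with proteins and sugars, which hold water and help protect them. Any membrane that does peel off is lost in the wash, and we are choosing large surviving patches. To block recovery, the remaining damage would have to divide them into sealed islands, whereas scattered defects merely lengthen the route.

After rehydration, a thin water layer lets lipids move over the glass even where proteins are stuck. Taking a rough diffusion coefficient of 0.5 to 1 µm²/s and a spot radius of 3 µm, we estimate a half-time of a few seconds. We therefore expect the spot to brighten from its edges inward and recover most of its fluorescence within a few minutes, levelling off somewhat below the reference patches because some dye is bleached or immobile.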